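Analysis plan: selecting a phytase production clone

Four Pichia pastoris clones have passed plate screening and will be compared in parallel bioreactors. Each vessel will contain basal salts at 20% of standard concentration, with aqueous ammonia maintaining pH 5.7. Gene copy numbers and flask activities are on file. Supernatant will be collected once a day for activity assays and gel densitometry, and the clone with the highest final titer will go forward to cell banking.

Ranking final titers with ammonia as the only nitrogen supply is the natural first choice, but it could eliminate our best clone. Diluted salts hold little ammonium, pH control may not replenish it, and abrupt proteolysis can erase the entire product between daily collections.

Every vessel will therefore contain 5 g/L ammonium chloride before titration and seeding. Because support for this dose is limited, we will track ammonium and run reducing gels on samples taken every few hours from glycerol feeding onward. Clones will be ranked by intact phytase.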